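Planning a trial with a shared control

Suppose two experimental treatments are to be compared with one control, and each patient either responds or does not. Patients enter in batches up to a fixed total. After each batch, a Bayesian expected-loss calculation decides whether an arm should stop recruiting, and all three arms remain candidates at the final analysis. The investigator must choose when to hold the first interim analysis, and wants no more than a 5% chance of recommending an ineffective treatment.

It is tempting to borrow the error rate of a single-stage trial, since the total and the final rule are the same. However, in at least one simulated design of this type, dropping arms raises familywise type I error, the chance of any false positive, from around 3% to around 5%. The effect in other designs is not established, so each needs its own calibration.

First confirm that the single-stage trial at maximum size has type I error below 5% and type II error below 20%. If it does not, revise the size or the margin a treatment must clear.

Next comes the essential step. Simulate at least 5,000 trials with all arms at the control response rate, dropping from the earliest planned look, and calculate the fraction that recommend either experimental treatment. If that fraction is 5% or more, move one batch into the first stage, hold the total fixed, and repeat.

Schedule the first interim analysis at the earliest point that passes, once simulations with an effective treatment confirm 80% power.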